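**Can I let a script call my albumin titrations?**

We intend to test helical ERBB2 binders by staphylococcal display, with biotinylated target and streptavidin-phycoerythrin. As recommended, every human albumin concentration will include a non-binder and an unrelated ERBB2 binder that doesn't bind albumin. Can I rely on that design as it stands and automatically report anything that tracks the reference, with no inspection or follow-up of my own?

You can rely on the design to reveal a shifting baseline, provided you read its controls. Albumin can increase the signal of proteins that keep binding ERBB2 while non-binders stay at background, which is why the reference belongs at every point. This is known for 10 nM target, but don't presume the same behavior with another concentration or albumin source.

Before the full run, stain both controls at 0 and 600 µM albumin in matched buffer. Then inspect them in each titration. When the reference alone goes up, the baseline is shifting. When both go up, suspect nonspecific staining. When the reference goes down, suspect interference with target or detection. A script that only checks tracking could pass candidates in either of those faulty runs.

Also limit what it reports. Two binders need not rise by the same factor, so a ratio to the reference is not a corrected value, and matching curves don't exclude weak competition.

Once the controls pass, let it label shared rises as retained binding, and send any proposed affinity change for surface plasmon resonance.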